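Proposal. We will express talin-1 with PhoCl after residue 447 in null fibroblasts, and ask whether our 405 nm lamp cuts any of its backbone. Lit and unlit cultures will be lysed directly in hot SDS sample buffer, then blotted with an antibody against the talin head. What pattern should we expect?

Review. A light-cleaved link inside a force-bearing protein gives me pause, because tension doesn't guarantee that such a link parts promptly. In talin, PhoCl fails to collapse cells even under strong illumination, for unknown reasons. An experiment that depended on rapid unloading could therefore mistake a surviving connection for an unimportant one.

Your question, however, concerns only the backbone, and your samples are denatured. Cut fragments will run separately whether or not they ever parted in the cell, and uncut protein will correctly appear as uncut.

Expect mainly full-length talin in the unlit lane. If the lamp produces detectable cleavage, the lit lane will gain a much shorter, head-containing band. Keep PhoCl and run the blot as proposed.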